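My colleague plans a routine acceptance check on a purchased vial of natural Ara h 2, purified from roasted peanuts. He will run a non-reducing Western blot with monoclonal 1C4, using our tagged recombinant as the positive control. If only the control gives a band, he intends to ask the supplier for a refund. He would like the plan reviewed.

He could end up returning a perfectly good vial. On a non-reducing blot, 1C4 detects recombinant Ara h 2 but misses the natural protein purified from roasted peanuts. His control would confirm that the reagents work while making a false negative look convincing.

He needs to reduce the purchased protein before loading it. That means adding one part 4× SDS sample buffer containing 300 mM DTT to three parts sample and heating at 95 °C for 10 minutes. He should base acceptance on that reduced lane, looking for bands near 16–18 kDa.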